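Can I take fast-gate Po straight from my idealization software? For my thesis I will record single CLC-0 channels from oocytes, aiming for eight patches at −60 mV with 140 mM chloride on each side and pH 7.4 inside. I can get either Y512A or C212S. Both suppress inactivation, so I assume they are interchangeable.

Fast closures of both pores average roughly 10 ms under your conditions, so fewer than 1% exceed 50 ms. Y512A adds frequent extra closures, some short enough to look ordinary, and counting them makes Po too low. The short ones probably come from the slow gate, but whether an extra state in each pore contributes is unsettled.

Get C212S, which is much cleaner. With either construct, 50 ms makes a sensible, if imperfect, dividing line. Delete longer zero-current events from your event list and total duration, then let the software calculate Po.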